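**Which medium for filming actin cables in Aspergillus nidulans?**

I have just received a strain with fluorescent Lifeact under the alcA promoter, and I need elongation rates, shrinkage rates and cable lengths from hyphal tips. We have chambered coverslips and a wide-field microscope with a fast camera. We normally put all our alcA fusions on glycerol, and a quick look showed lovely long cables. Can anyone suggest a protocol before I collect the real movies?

Use minimal medium with **2% threonine plus 0.01% glucose** in place of glycerol.

Those long cables are probably an artifact. Lifeact stabilizes actin, and derepressed alcA on glycerol already makes enough to slow elongation around sixfold and roughly triple cable length. Colony size stays normal, so your plates won't warn you. Threonine induces the promoter and glucose represses it, and together at these amounts they give less expression than glycerol. You get fainter cables that behave much more normally.

1. Add the glucose carefully. Leave it out and you get swollen tips, extra branches and stable meshes. Go to 0.1% and you will hardly see anything.
2. Since the strain is new to you, set up a few glucose levels around 0.01% in your own chambers. Fix the inoculum, volume and growth time, as consumption of glucose may change expression.
3. Grow overnight at 28°C and image without changing the medium. Pick the faintest condition in which you can follow cables.
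4. Take a frame every 100–200 ms for 30–60 s.
5. For cables that remain in focus, divide the change in length by the time taken, keeping growth and shrinkage apart. Note the length just before disassembly too.
6. Look for normal tips, lengths of about 2–5 µm and rates of about 0.4–0.6 µm/s. If you see meshes or rates near 0.1 µm/s, nudge the glucose up.

The recipe has little data behind it, and cables may still be somewhat long and slow. If you can, check against GFP-tropomyosin in a separate strain. Two markers in one cell will agree simply because both label the stabilized cables. Keep an alcA tropomyosin strain on 2% glycerol, which gives it native expression, because it shows no clear cables in the mixture.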